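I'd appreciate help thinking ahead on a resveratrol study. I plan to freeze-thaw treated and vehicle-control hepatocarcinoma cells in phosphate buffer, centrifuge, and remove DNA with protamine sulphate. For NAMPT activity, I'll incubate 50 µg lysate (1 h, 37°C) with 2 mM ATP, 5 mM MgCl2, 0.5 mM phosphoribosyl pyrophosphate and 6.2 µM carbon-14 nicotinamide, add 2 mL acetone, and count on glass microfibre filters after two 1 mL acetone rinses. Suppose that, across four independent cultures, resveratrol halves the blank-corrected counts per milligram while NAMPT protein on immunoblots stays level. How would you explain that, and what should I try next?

The acetone step is what gives this assay its selectivity: labelled NMN precipitates and stays on the filter, while nicotinamide remains soluble and washes through. Could leftover substrate or another enzyme in a crude lysate account for your counts? Residual nicotinamide should be similar in both groups and is removed by blank subtraction. NAMPT is the main route from nicotinamide to nucleotides in mammalian cells, and any NMN converted onward to NAD has still passed through it. Side reactions such as methylation or base exchange need cosubstrates that you haven't added, so they are unlikely to explain a twofold difference.

I would therefore read your result as roughly halved NAMPT activity per unit of enzyme. Plausible explanations are a post-translational modification, altered dimerisation or a binding partner, or an inhibitor carried over in the lysate. Reduced expression doesn't fit the level immunoblots, and cellular ATP or phosphoribosyl pyrophosphate shortage is unlikely to matter because you supply both.

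Next, add resveratrol directly to control lysate or recombinant NAMPT to test for direct inhibition. Then desalt the treated lysate, and separately mix it with control lysate. Recovery after desalting, or less than additive activity on mixing, would point to a diffusible inhibitor. A persistent deficit with additive mixing would favour a stable change in the enzyme, which you could pursue by immunoprecipitation and mass spectrometry. Finally, measure cellular NAD to see whether the lost activity affects the pool.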